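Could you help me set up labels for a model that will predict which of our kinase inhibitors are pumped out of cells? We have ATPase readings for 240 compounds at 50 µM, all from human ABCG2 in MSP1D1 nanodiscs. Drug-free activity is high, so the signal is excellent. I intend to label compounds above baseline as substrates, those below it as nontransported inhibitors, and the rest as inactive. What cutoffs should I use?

No cutoff will make those labels reliable, because a transported substrate can fall below baseline. Topotecan stimulates ABCG2 in liposomes yet slows it in nanodiscs, where the smaller estrone-3-sulfate still stimulates. Your high baseline can therefore move either way with a substrate.

Think of the rate as v = (1 − f) × v_empty + f × v_loaded, with f the fraction cycling with drug bound. Nanodiscs speed up the empty cycle enough that a loaded cycle can be slower, probably because the drug delays closure of the transporter.

1. Label the existing readings only as raised, lowered or unchanged.
2. Run vehicle, topotecan, estrone-3-sulfate and the inhibitor Ko143 on one preparation to see whether your rule mislabels topotecan.
3. Titrate the compounds that lower activity, and confirm the direction in a fresh reconstitution.
4. Retest them in proteoliposomes, comparing absolute rates as well as fold changes.
5. Assign training labels from direct transport measurements. Competition with a labeled substrate is insufficient.

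Do not correct the labels by molecular weight. Evidence for the reversal is narrow, and size is not a validated predictor.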